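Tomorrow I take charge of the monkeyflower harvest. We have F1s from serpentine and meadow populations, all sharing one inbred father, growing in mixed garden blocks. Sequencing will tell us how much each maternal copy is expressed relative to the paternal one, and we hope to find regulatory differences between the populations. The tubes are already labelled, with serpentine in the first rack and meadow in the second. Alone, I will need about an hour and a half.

I am reracking tonight so that the populations alternate. Finishing one rack first would confound population with time and force another harvest. The paternal copy cannot cancel conditions that affect the alleles unequally, and even this short window might change more ratios than population does.

I will note each plant's time, order and position, then fit log2(maternal/paternal) to population, block and a cubic in order, using precision weights. I have little evidence about drift in this species, so I will compare how many genes follow order with how many follow population.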